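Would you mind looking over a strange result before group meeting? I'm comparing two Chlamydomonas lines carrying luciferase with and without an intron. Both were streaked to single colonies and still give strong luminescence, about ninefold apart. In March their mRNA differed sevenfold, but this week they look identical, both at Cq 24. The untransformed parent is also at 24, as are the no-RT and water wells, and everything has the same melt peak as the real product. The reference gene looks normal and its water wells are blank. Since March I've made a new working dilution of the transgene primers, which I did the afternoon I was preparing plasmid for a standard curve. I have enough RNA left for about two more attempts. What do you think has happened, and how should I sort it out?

Your new primer dilution is almost certainly contaminated with plasmid. That explains the real product in water wells, while the clean reference wells largely clear the shared reagents. Background at Cq 24 masks any weaker signal, and the luminescence says your lines are fine.

1. Discard the dilution and clean the bench and pipettes with 10% bleach, then water.
2. Remake it from stock with fresh water and filter tips, away from plasmid.
3. Run water controls only, with the old March dilution too if any remains. If the remake amplifies, reorder primers and replace the mix.
4. Once blanks are clean, rerun your existing cDNA with parent and no-RT controls, adding standards last.

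Use fresh RNA only if that cDNA proves contaminated. For group meeting, show March's result and call this run invalid.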